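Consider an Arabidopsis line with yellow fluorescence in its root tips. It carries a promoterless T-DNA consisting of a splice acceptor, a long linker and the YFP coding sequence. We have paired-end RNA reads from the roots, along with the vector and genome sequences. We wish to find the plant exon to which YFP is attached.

Let the designed exon begin at cassette position 0 and YFP at position L. Splicing joins a plant donor to some position a, removing everything before it. The message therefore keeps L − a cassette bases ahead of YFP.

A search sequence beginning at position p survives only if p ≥ a. The map assumes a = 0, but intact YFP requires only a ≤ L. A cryptic acceptor just before YFP can thus preserve fluorescence while defeating a linker search. The closest anchor that survives for every such a is p = L.

Accordingly, search both orientations for YFP's opening bases, taking enough to exclude genomic matches, and demand a YFP mate. Count the upstream bases, k, that still match the vector. Then a = L − k, subject to any bases shared by plant and vector. Clip the vector portion and map the rest.

Splicing predicts an AG just before a, a donor at the plant boundary, and a downstream insertion in the same orientation, testable by flanking PCR. This argument does not establish that your linker is skipped. Measuring a does.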